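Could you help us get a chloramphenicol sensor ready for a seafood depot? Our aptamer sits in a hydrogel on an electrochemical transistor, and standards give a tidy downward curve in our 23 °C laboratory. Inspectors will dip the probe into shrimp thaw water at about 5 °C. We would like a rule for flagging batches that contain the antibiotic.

A cutoff taken from that curve could pass contaminated shrimp. Chloramphenicol has no net charge, so your signal depends on the aptamer changing shape. Chilling can alter its resting fold until binding raises the output or leaves it unchanged, and a cold blank cannot correct that.

Titrate spiked, antibiotic-free thaw water at 2, 5, 10 and 23 °C, recording direction as well as size. Set your cutoff from the 5 °C curve, provided that the response holds at neighboring temperatures. Otherwise, bring samples to a responsive temperature and calibrate there.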